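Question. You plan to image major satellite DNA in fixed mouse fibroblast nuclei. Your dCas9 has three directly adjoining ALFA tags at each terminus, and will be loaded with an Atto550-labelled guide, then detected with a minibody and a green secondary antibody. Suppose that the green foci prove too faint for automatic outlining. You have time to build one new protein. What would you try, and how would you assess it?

Model answer. The design relies on a short run of identical epitopes to collect large detection molecules. In such runs, neighbours may compete for room, which makes extra spacing look attractive. However, a small gap may mean little to a large molecule, and lengthening the run indefinitely may compromise whatever it is fused to. Neither mechanism is proven, so the choice should rest on known performance.

Here the run is the ALFA triplet, and the large molecules are the minibody and secondary. Spending the one rebuild on short spacers would probably leave the foci as faint as before. Jumping to a very long array could make them harder still to outline.

On an abundant plant repeat, this detection gives signal almost proportional to tag number between three and twelve. Short linkers contribute nothing measurable, and twelve tags at each terminus give weaker labelling and more background. I would therefore build six at each terminus, which there gives about double the signal of three at each.

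Mouse nuclei need their own check. I would match the old and new protein concentrations and measure 25 to 50 nuclei each, dividing background-subtracted green by background-subtracted red. If the benefit carries over, that ratio should roughly double, with absolute green brightness rising too and the red foci holding steady.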